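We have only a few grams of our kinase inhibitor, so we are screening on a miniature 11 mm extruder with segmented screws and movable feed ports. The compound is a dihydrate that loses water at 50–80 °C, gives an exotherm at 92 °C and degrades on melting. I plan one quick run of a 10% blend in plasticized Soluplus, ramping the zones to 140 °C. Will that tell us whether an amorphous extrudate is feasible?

That quick run could wrongly rule out extrusion. Your hydrate probably becomes disordered as it dries, and may recrystallize before the polymer is fluid enough to dissolve it.

Melt the Soluplus and plasticizer alone in the first zones. Cool the melt to about 65 °C, verify with a probe, and hold that through the die. Meter the dihydrate in separately, directly ahead of a 90° kneading block.

Evidence beyond one drug and matrix is lacking, so compare against identically processed anhydrous compound under a polarizing microscope.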